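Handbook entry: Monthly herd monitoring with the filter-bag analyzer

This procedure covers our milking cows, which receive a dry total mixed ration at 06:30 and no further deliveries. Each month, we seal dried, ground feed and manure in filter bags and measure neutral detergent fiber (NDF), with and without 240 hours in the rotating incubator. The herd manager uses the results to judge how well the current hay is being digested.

1. Collect feces at 14:30 for three days, because 8 hours after feeding approximates the daily mean. Alternatively, average 12- and 24-hour samples, whose errors roughly cancel.
2. Avoid morning-only or evening-only collection. Fecal marker (the 240-hour residue) and calculated digestibility tend to be lowest at 0–4 hours and highest near 12. Replicate bags cannot fix this.
3. Calculate 100 × [1 − (diet marker / fecal marker) × (fecal NDF / diet NDF)], using dry matter values for comparability.
4. Check several cows against round-the-clock composites, since the timing evidence is sparse.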